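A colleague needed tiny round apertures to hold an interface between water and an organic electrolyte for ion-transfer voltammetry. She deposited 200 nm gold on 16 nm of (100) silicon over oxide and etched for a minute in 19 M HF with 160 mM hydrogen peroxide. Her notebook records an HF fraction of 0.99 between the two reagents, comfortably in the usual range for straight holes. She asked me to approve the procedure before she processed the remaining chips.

I advised changing the bath. Her fraction is reassuring for a thick wafer, but it cannot guarantee round holes in so thin a layer. At her peroxide level, large gold particles tend to move along the film, presumably because oxide bars the way down. The cut remains less than 10 nm wide, yet may run for micrometers, giving her a band-shaped interface where she expects a disk.

She should cut the peroxide eightfold and leave the HF alone. A fresh 160:320:1 mixture by volume of water, 49% HF and 30% H2O2 does this. Each chip needs its backside oxide covered and about 60 seconds under 10–20 µL, handled with full HF protection because small splashes can be lethal. Her particles should then release, leaving apertures of 4–5 nm.

Support for that exact concentration is limited, so I asked for a spare chip first. She should scan several micrometers at a time by SEM, confirm that the oxide undercuts are circles, and halve the peroxide again if slits remain. TEM can then supply the diameters.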